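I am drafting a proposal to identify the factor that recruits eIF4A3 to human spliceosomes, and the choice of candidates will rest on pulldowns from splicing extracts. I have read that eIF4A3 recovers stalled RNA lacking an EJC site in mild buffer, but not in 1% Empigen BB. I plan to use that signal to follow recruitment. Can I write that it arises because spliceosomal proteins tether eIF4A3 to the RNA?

Write that tethering is the leading explanation, with weak binding of eIF4A3 to the RNA itself a less likely alternative. Losing a signal in detergent does not distinguish them. You can state outright that eIF4A3, unlike Y14, recovers site-free stalled RNA in mild buffer, and that 1% Empigen in binding and washes abolishes this. Both baits still recover RNA with the site, without crosslinking. Score stable deposition in Empigen, follow the looser signal with a short-exon substrate in mild buffer, and present protein tethering as the hypothesis your candidates will test.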